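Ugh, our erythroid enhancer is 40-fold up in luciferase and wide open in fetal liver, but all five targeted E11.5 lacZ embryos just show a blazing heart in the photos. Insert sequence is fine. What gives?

Your enhancer may well be active in the liver too. Whole-mount photos can miss liver staining at E11.5, probably because the liver is naturally coloured and lies directly beneath the heart.

Section two of the embryos and a negative control through heart and liver, avoiding xylene, which can dissolve the stain. Look for blue without counterstain, then use haematoxylin and eosin to identify the round, dark erythroblasts in the sinusoids. The cardiac activity may also be real, so see whether that blue is in the heart wall or the blood.

1. If it's in the wall, cardiac GATA4 and GATA6 are probably using the motifs that GATA1 binds in blood. An isolated fragment can lose its normal restriction, which neither luciferase nor liver accessibility tests. Check heart chromatin data and try a larger fragment. Ask the core about empty vector embryos too, since all five share a promoter and landing site.
2. If it's in the chambers, you may have positive red cells pooled in the heart, meaning the enhancer works. Blue cells in vessels and any saved yolk sac would support that.
3. If the liver is blank in sections, you may be too early or have understained it. Circulating cells at E11.5 are mostly primitive, definitive erythropoiesis is just expanding, and dense liver can stain poorly when intact.

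In that case, collect at E13.5 to E14.5 and stain sliced liver or cryosections, plus blood, alongside negative littermates. Genotype from the tail so that you can stain the yolk sacs.

If the liver is still negative, try the gene's own promoter, or test the endogenous element by deletion or CRISPRi in erythroid cells.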